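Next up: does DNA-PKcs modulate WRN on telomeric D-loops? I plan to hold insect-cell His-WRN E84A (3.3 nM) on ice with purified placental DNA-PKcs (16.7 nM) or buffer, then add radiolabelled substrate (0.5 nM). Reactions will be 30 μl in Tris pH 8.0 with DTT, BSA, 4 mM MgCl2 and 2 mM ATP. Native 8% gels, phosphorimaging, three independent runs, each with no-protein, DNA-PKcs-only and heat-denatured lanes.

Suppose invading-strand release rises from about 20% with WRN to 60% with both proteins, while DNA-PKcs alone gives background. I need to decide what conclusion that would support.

The two WRN reactions differ by everything in the DNA-PKcs preparation, which could include Ku70/80 carried through from placenta. The DNA-PKcs-only lane would not reveal a contaminant that acts through WRN. At an illustrative 1% molar contamination, Ku would be about 0.17 nM, appreciable beside 0.5 nM substrate but only a twentieth of the WRN. However, Ku's well-established effect is stimulation of the WRN exonuclease, which E84A disables. It therefore cannot promote release by helping WRN shorten the invading strand. Trace Ku would instead have to triple the yield of unwinding, an effect it is not known for, making it a much less likely cause than the abundant DNA-PKcs.

Added protein and its storage solution could also stabilise dilute WRN or change the salt concentration. BSA already supplies carrier protein, and preincubation on ice limits inactivation. Provided the buffer control is the DNA-PKcs storage buffer, these effects should largely cancel and are unlikely to explain a rise of 40 percentage points. Background release with DNA-PKcs alone also argues against a contaminating helicase or direct melting of the substrate.

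ATP, magnesium and DNA ends allow some kinase activity as well as unwinding, so phosphorylation of WRN or of DNA-PKcs itself could contribute. That would be a mechanism of stimulation and would leave the observation intact, although it prevents attributing the effect to binding alone.

The result would support the conclusion that DNA-PKcs stimulates WRN helicase-mediated release of the invading strand from this telomeric D-loop in vitro, giving about three times as much product under these conditions without requiring WRN exonuclease activity. That figure is an endpoint ratio, so it need not equal the change in rate. Claims about kinase dependence or telomere specificity would need a kinase inhibitor or a non-telomeric D-loop, respectively, but the basic conclusion needs neither.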